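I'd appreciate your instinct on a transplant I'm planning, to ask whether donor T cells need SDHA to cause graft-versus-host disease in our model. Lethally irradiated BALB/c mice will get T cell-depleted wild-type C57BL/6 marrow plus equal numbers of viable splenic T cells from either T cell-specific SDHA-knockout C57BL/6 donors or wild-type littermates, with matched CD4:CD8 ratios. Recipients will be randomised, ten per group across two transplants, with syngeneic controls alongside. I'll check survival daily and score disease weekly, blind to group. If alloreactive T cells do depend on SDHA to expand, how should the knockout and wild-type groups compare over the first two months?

My first thought is that the knockout recipients should do much better. C57BL/6 T cells in BALB/c hosts meet a full MHC mismatch, so at a usual dose the wild-type group should develop weight loss, hunching and diarrhoea, with many dying within two months. Cells that can't expand should cause far less damage.

Could the difference just be a quirk of these strains? The pairing does influence severity and tempo, but both groups face the same mismatch, irradiation and marrow, and the donors are littermates. For background to create the gap, it would have to differ systematically between the groups, and your design largely removes that. Another pairing might give a different effect size, but you're asking about this model.

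So the first reading holds. After an early irradiation dip in every group, wild-type recipients should worsen, while knockout recipients should have lower scores and longer survival, approaching the syngeneic controls if the dependence is strong. Ten per group should reveal a large effect of that kind.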